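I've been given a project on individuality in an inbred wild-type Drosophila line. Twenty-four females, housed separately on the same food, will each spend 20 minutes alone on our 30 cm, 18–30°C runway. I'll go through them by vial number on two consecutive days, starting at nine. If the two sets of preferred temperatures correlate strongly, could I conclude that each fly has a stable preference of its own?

Each subject keeps its place in a long procession. Whatever varies with the hour will then be repeated along with the measurement, making even identical subjects look consistently different.

Fly 1 will always be tested at nine and fly 24 after half past four. Since preference warms through the day, the clock alone could produce a correlation. Flies do make similar choices on successive days, but this design would exaggerate that, and couldn't demonstrate it.

I need everyone tested at nearly the same hour. That's feasible because a fly tested alone settles within about three minutes, and one untracked reading then is close to what 10–20 minutes would give. I'll use three-minute trials, with two minutes to retrieve the fly and recheck the gradient. All 24 can then go between two and four on both afternoons, in a freshly shuffled order each day.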